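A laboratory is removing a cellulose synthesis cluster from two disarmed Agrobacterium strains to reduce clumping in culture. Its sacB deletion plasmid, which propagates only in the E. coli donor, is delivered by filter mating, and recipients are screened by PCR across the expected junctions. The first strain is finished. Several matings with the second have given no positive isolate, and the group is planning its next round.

Some strains yield no first crossover with suicide vectors, which neither further screening nor stronger counterselection will remedy. Give recombination more time with a replicating pVS1 donor. Put FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms, with sacB and eforRed on the backbone. Grow recipients overnight in antibiotic-free liquid, then plate on M9 with spectinomycin and 10% sucrose. Resistance alone may mean plasmid persistence, so pick green colonies lacking red. Evidence across strains is thin, so confirm replacement with primers outside both arms. Finally, excise the markers with Flp, leaving one scar.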